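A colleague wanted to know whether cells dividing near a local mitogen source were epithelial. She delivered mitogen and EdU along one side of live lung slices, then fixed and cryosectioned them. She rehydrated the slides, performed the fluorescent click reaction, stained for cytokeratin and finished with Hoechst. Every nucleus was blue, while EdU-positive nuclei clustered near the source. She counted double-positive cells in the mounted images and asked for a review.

Her workflow is sound. Uniform blue nuclei are a concern when Hoechst was given to living tissue as a delivery marker, because wetting sections can spread it and erase the pattern. Such maps need to be captured dry. She added Hoechst at the end, when it should label everything. Her live label, EdU, is built covalently into DNA and stays there through washing.

She can report the fraction of EdU-positive cells that express cytokeratin directly from the mounted images, describing them as cells that synthesized DNA during labeling. Dry imaging is unnecessary.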